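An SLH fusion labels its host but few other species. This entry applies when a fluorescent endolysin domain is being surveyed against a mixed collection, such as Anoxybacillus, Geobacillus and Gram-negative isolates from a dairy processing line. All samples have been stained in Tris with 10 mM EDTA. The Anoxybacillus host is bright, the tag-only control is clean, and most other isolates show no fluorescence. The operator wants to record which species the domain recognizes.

Recording the dark isolates as non-binders may make the domain look more selective than it is. EDTA can expose deep ligands while removing lipopolysaccharide and disrupting S-layers, so both Gram-negative and Gram-positive cells can lose labeling. A bright host offers no reassurance, because its signal may even rise with treatment. Mark the dark isolates as unresolved and proceed as follows.

1. Prepare an untreated and a treated sample from every culture. This is the essential step, and it applies even to species without the usual peptidoglycan-linked ligand.
2. Start with washed exponential-phase cells and about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Include 10 mM EDTA in the treated sample only. Hold both at 37°C for one hour, then wash twice.
3. Run the tag alone and a binding-site mutant. Try alanine in place of the conserved motif arginine, and verify loss of host labeling first, since nearby substitutions may leave binding intact.
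4. Match fluorescence to phase contrast. Exclude debris and broken cells, which may also take up probe.

Read each pair together. Signal confined to the untreated sample means EDTA-sensitive binding, and the species belongs in the range. Signal in both is compatible with an anchored ligand, although the ligands could differ. A brighter treated sample suggests that sites were covered or occupied. Absence of signal in both supports no detectable binding to that strain.

To investigate a lost signal, compare EDTA present during staining with EDTA pretreatment followed by washing and replacement of divalent cations. Returning signal suggests a need for cations, whereas persistent loss suggests a removed ligand.

Support for this failure mode is narrow and qualitative, and its frequency is unknown, so rely on your own pairs. Assay killing separately, because an endolysin's killing range need not match its labeling range.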